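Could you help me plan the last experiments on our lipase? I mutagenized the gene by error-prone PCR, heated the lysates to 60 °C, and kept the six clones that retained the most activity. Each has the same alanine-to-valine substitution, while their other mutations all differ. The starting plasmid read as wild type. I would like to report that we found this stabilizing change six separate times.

Error-prone libraries can be dominated from the outset by descendants of one minor template variant, which a wild-type plasmid read does not exclude. Those descendants gain their own mutations and look independent. If 90% of your library carried the valine, all six winners would have it about half the time (0.9^6) with no benefit at all.

First, plate the original library and sequence about four colonies chosen without regard to heat tolerance. Finding the valine there points to background and makes the differing mutations your better leads. Call it stabilizing only if it improves a verified parent on its own.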